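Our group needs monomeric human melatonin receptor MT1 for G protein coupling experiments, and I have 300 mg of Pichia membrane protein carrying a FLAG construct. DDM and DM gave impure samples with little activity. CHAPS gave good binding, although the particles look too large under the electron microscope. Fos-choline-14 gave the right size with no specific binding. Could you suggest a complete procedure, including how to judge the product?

Use Fos-choline-14 as the main detergent and CHAPS as an additive. The crucial choice is to **keep Fos-choline-14 at least equal to CHAPS by weight through the last column**. Generous CHAPS seems gentler, but a four- or fivefold excess brings back oligomers. At 0.1%, far under its critical micelle concentration of about 0.5%, it preserves binding while Fos-choline-14 supplies the micelles.

1. Base all purification buffers on 50 mM HEPES, pH 7.4, 500 mM NaCl and 1 µM D600. Add cholesteryl hemisuccinate (CHS) at one tenth of the detergent weight.
2. Suspend the membranes at 2 mg/mL protein, which makes 150 mL, with **0.25% Fos-choline-14 and 0.1% CHAPS** (w/v) and 1 mM PMSF. Mix for five minutes at room temperature.
3. Centrifuge for 45 minutes at 100,000 × g and keep the supernatant.
4. Load anti-FLAG resin, then wash and elute in **0.1% Fos-choline-14 and 0.1% CHAPS**.
5. Run size exclusion in that same mixture and pool the monomers. Expect roughly half a milligram.
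6. Measure particle size by negative-stain microscopy, because oligomers can also appear uniform and bind ligand.
7. Dilute an aliquot into 0.1% CHAPS with 0.01% CHS for saturation binding. Precipitate with gamma globulin and PEG, then filter. The apparent active fraction equals Bmax (pmol/mg) × mass (kDa) / 1,000,000. Expect only about a tenth to be active.
8. If binding disappoints, titrate CHAPS at constant Fos-choline-14 and take the lowest amount that keeps the monomers active. Recheck size each time, since it is unsettled whether the ratio or the absolute CHAPS level matters more.
9. Compare affinities with those in mammalian membranes, as yeast membranes often give values ten- to a hundredfold weaker.
10. Reconstitute into nanodiscs and test G protein activation. With agonist, nucleotide exchange should be roughly ten times faster than with empty discs.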